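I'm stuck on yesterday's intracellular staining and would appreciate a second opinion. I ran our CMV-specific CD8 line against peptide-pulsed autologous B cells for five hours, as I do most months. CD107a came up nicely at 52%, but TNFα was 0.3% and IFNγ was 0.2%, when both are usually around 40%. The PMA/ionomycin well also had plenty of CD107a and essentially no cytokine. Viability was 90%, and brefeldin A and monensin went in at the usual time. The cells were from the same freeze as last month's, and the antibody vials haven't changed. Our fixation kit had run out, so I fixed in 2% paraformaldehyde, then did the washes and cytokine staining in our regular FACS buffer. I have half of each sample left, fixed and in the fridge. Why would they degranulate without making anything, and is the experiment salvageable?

They almost certainly made the cytokines, but the antibodies couldn't reach them. Paraformaldehyde fixes without adequately permeabilizing, and your kit's wash buffer supplied the detergent that FACS buffer lacks. CD107a worked because it is labeled at the surface of live cells, and the PMA/ionomycin well failing in the same way fits perfectly. Your remaining halves should be salvageable.

Make permeabilization buffer with 0.1% saponin and 0.5 to 1% BSA in PBS, or borrow some commercial perm/wash. Wash the cells, leave them in it for 15 minutes at room temperature, then stain for IFNγ and TNFα in the same buffer at your usual concentrations for 30 to 45 minutes in the dark. Wash twice in saponin buffer and resuspend in FACS buffer to acquire. Saponin's effect is reversible, so it has to be present throughout staining and those washes. Spin at about 600 to 800 g for five minutes, since permeabilized cells pellet loosely.

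Try a portion of the PMA/ionomycin sample first, alongside unstimulated cells for gating if you have them. That will confirm the explanation in under two hours without risking the peptide samples. Do it today if you can. Cytokines keep well for several days in fixed cells stored in buffer, but if yours are still in paraformaldehyde, wash them out now, because prolonged fixation damages epitopes and tandem dyes. In that case the signal may be dimmer, so be cautious comparing intensities with previous months.

If the test is still negative, try another portion with 0.5% saponin, or 0.1% Triton X-100 for ten minutes. Should that fail too, repeat the stimulation with fresh brefeldin A, a 15 to 20 minute fixation and proper permeabilization, and check the antibodies on compensation beads. I doubt you'll need to.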